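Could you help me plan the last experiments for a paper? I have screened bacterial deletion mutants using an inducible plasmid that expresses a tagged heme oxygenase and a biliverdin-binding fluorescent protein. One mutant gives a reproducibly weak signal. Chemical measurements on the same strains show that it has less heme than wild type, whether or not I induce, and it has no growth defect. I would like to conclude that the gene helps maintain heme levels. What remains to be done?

The essential experiment is to measure heme in strains that have no sensor. All your present checks share a construct whose enzyme degrades heme. Background expression without inducer may be enough to perturb mutant and wild type in different ways, while leaving growth intact. Your chemical measurements can therefore be correct even if the deletion by itself has the opposite effect.

Here is the plan I would follow.

1. **Add the missing cultures.** Give both genotypes the empty vector, and grow them beside the induced and uninduced sensor strains. Keep medium, heme supply and harvest time identical, and start biological replicates from separate colonies.
2. **Assay everything chemically.** Express heme per unit biomass for every group.
3. **Form three ratios.** Within each condition, take R = mutant heme / wild-type heme. Base your claim about the gene on the empty-vector R. A value clearly below one supports your interpretation, while a value clearly above one reverses it.
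4. **Test the construct's contribution.** Subtract log(R for empty vector) from log(R for each sensor condition), and obtain confidence intervals from the replicates. An interval well clear of zero means that the construct changes the deletion's effect. This can happen even when induction makes no difference.
5. **Look for background enzyme.** Probe a Western blot of uninduced cells for the oxygenase tag.
6. **Cross-check the empty-vector samples.** Use both pyridine hemochrome and porphyrin fluorescence, since they can point in opposite directions. Subtract an unheated blank from the fluorescence reading so that protoporphyrin already present is not counted as heme. Describe any remaining conflict as unresolved.

Your screen is still valuable, because mutants can keep their direction once the sensor is removed. How often they reverse is unknown, and leakage is a plausible but unproven explanation. While these cultures are pending, limit the manuscript to a deficit in cells carrying the sensor.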